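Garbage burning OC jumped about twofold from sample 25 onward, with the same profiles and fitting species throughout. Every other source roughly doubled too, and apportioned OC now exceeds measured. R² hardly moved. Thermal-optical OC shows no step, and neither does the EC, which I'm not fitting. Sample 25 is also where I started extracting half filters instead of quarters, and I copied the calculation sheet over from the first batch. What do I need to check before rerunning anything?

Check the filter fraction in the copied sheet. If it still multiplies by four for a quarter filter, every organic marker from sample 25 onward is twice its true value. That would double all the sources while leaving R² and the separately measured OC and EC unchanged.

1. Work out one marker by hand for samples 24 and 25, from peak area to ng/m³. If only sample 25 comes out at half the sheet's value, you've confirmed a sheet error.
2. Trace the fraction through the formulas. The multiplier should now be two, applied once, but it may be hidden in an extracted area or air volume cell.
3. If that's right, compare the internal standard amount and final extract volume with your notebook. Entering twice the spike you really added also doubles the results. Final volume cancels out if you quantify against internal standards.
4. Check that blank subtraction, detection limits and uncertainties use the right fraction too.

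After correcting the sheet, plot a few marker/OC ratios against sample number. The step should be gone, and you then only need to rerun CMB from sample 25, with no re-extraction. If it persists, reinject an extract from each batch against one fresh calibration, and check whether the spiking solution changed.

Give filter fraction its own column so that it's entered for every sample.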